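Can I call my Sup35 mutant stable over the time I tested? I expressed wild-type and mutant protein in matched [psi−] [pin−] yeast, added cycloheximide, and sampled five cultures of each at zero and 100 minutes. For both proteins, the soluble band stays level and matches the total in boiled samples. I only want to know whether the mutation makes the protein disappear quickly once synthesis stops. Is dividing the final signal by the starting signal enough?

Best answer: Yes, that is the right calculation here.

A level soluble band needs more thought in cells carrying a weak [PSI+] variant. Their aggregates keep taking up monomer after translation stops, so the wild-type pool drops, and a mutant that stays level may be releasing extra protein. In that setting you would compare its ratio with the wild-type ratio and check that inhibiting Hsp104 brings the drop back.

Your cells are [psi−], however, and your soluble signal accounts for the total. There are no Sup35 prion fibers to capture monomer or release it, so a ratio near 1 has its ordinary meaning. A guanidine treatment would add nothing to your question.

Load equal culture volumes, stay within the linear range of detection, and confirm that the cycloheximide worked, for example by probing for a short-lived protein. Then calculate final signal / starting signal for each culture and report the mean with a confidence interval. If that interval is tight around 1, you can report no appreciable loss over 100 minutes.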